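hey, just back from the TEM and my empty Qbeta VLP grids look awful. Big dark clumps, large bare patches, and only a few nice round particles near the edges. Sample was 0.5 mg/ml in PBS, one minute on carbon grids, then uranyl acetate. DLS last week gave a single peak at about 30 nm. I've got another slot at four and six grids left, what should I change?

Wash off the PBS before staining, and glow discharge your grids just before use. Phosphate precipitates uranyl acetate into dark clumps, and hydrophobic carbon gives bare patches. Your DLS and those round particles suggest the VLPs are fine.

Spin both sample and stain for five minutes at top speed in a microfuge and pipette from the top. Glow discharge carbon side up for about 30 seconds at 15 to 25 mA. Apply 3 to 5 µl for a minute, and check that it spreads rather than beads. Blot from the edge, touch to three drops of water and one of 2% uranyl acetate, then stain on a second drop for 30 seconds. Keep the grid wet between steps, then blot to a thin film and air dry.

Make two grids first, one at 0.5 mg/ml and one diluted to 0.1 mg/ml in 20 mM HEPES or Tris, and save four until you've looked. If there's no glow discharger, adsorb for three to five minutes.

If clumps persist, zoom in. Dense or crystalline material is precipitate, so use fresh stain and more washes. Clusters of 30 nm shells mean aggregation, so repeat the DLS and try another aliquot.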